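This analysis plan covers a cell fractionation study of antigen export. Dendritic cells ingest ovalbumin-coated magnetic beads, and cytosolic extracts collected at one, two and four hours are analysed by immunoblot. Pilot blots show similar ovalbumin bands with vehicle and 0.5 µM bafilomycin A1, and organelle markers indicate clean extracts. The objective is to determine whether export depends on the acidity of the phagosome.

Rationale. Equal bands cannot establish pH independence, since acidity that persists during pump inhibition may suffice for export. Reports conflict on this point, so we will verify neutralisation locally.

Treatment verification. Intact sister cultures, including untreated controls, will receive equivalent pHrodo beads. Internal bead fluorescence will be recorded from baseline through the final harvest. The residual response will be (treated − baseline)/(vehicle − baseline). We will quote pH only after ionophore calibration against standard buffers.

Primary comparison. Export will be quantified concurrently under vehicle, bafilomycin and ammonium chloride. The base will be present continuously at the minimum concentration preventing a fluorescence increase, and must not impair ovalbumin detection. A cargo dilution series at fixed total protein will define the smallest detectable decrease.

Decision rules. Acidification will be declared dispensable, within that limit, if export continues under both agents with confirmed neutralisation. Suppression by both will support dependence. Suppression by base alone will be reported as compatible with a mild acid requirement or with swelling and trafficking effects. Without the pH and base data, our claim will extend only to strong acidification being unnecessary.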